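When does finding a product fail to prove that there's a producer? Picture antibody-secreting cells loaded into microscopic open wells, each coated to catch its occupant's output. During loading, antibody wanders through the common liquid and sticks in other wells, so idle cells look productive. Evidence that lasts can become detached from what it's evidence for. Now try a problem from neurology.

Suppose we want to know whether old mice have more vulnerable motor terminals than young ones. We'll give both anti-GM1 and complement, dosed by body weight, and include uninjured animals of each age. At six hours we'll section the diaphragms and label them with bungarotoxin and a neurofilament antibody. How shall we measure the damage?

Again we have a lasting molecule standing witness for something else, and it may keep testifying after that thing has gone. The captured antibody becomes our neurofilament, and the working cell our intact terminal. With the wells, you can mop up antibody in transit. Here nothing travels, because six hours after this injury the neurofilament can simply sit there in stained pieces. Measure its amount and you'll underestimate damage, perhaps missing an age effect entirely.

So we score continuity. Use uninjured tissue of each age to learn how much irregularity is normal. Pick at least 100 endplates per mouse by bungarotoxin, and classify them blind as normal, fragmented or absent. Fragmented means injured. Our outcome is the percentage with continuous branching, and we ask how far it falls below the uninjured value at each age.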